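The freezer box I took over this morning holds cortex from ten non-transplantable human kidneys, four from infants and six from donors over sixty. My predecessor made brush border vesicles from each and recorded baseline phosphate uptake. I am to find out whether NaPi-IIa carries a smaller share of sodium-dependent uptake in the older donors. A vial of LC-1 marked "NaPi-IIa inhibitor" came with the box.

That label is incomplete. LC-1 hits NaPi-IIb and NaPi-IIc too, and in human vesicles they would add some 20–40 percentage points to my estimate. The excess need not be equal at both ages, so it could hide or distort the very difference I am after. A rehearsal in mice would reveal nothing, because their NaPi-IIb/c activity is negligible. I will use selective BAY-767 to measure NaPi-IIa and keep LC-1 for sorting out what is left.

First, I will titrate both on our vesicles from 1 nM up to their solubility ceiling of 100 µM. I will probably end up putting 100 µM in the uptake solution.

Next, I need eighteen tubes per donor, covering vehicle, BAY-767 and LC-1 in triplicate in both NaCl and KCl. Every tube gets 1% DMSO. Uptake will last ten seconds at 25°C and pH 7.4, once I have confirmed linearity.

Removing each treatment's own KCl background leaves V for vehicle, S for BAY-767 and P for LC-1. The number I will compare between ages is 100 × (V − S)/V. Beside it I will list NaPi-IIb/c, 100 × (S − P)/V, and the non-SLC34 remainder, 100 × P/V. I will work donor by donor and keep the sexes apart.

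Before trusting any of this, I want V ≥ S ≥ P within error, with no drug effect on sodium-independent phosphate uptake or sodium-dependent leucine uptake. I also want plateaus. Too little BAY-767 block would move NaPi-IIa activity into my NaPi-IIb/c column, and too little LC-1 block would swell the remainder. Cross-inhibition by BAY-767 would inflate NaPi-IIa, and its selectivity is known only from expression systems.

I will not be able to tell NaPi-IIb from NaPi-IIc or name the remaining carriers. With so few kidneys, all unsuitable for transplant, any age difference will be a rough finding about vesicles only.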